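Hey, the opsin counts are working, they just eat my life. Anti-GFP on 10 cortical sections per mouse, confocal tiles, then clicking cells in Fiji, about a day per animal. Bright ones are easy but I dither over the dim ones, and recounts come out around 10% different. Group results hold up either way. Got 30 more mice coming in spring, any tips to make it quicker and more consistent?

I'd automate the counting and let a fixed rule decide the dim cells. Your 10% recount difference is tolerable given that the group results hold, so this is mostly about getting your days back.

QuPath is free and handles tiled images well. Draw the cortical region, detect cells on NeuN if you can add it (otherwise DAPI), and classify them by mean GFP intensity. Set the cutoff from negative tissue in each staining batch, starting around the 99th percentile of negative cells. If membrane-bound opsin makes the neuropil bright, train an object classifier on a few hundred cells instead. For existing GFP-only images, try Cellpose with a little retraining.

Before spring, test it on three or four mice you've already counted, including a weak expresser. Agreement within about 10%, with no bias by group, matches your own repeatability. Then freeze the settings, run everything as a batch and spend ten minutes per mouse checking overlays, blind to group.

Keep staining and confocal settings fixed, and mix groups within batches. Also recalculate your old results using every other section. If five give the same answer as ten, you've halved the imaging too.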